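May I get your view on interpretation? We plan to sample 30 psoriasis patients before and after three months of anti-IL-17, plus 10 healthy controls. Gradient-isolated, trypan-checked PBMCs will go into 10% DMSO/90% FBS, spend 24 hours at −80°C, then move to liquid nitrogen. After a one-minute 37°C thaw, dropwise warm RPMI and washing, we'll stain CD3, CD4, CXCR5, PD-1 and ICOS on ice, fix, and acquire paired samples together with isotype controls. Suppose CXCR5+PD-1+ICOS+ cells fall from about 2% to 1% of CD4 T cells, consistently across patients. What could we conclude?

Let's start with what differs between a patient's two tubes besides treatment. Both go through the same isolation, freezing, thawing and staining, and we acquire them together. The baseline tube spends three months longer in liquid nitrogen, but cells change very little at that temperature.

Could dying cells distort a population this scarce? They can bind antibody nonspecifically, and freezing can shift CXCR5 or PD-1 staining somewhat. To manufacture a halving, though, thawing would have to remove half of these cells selectively after treatment, or add false positives worth 1% of CD4 cells only at baseline, patient after patient. Activated baseline cells might be more fragile, but losing them would shrink the fall. With this standard handling and prompt cold staining, we expect modest, largely shared losses. A fixable viability dye would be a useful addition, but freezing is an unlikely explanation for the change.

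Next we ask what the comparison can attribute. Healthy controls tell us whether patients move towards normal, but they don't show what untreated psoriasis would have done. Patients often start treatment during a flare, so some spontaneous settling is possible, although a consistent halving would be a lot to explain that way.

We could conclude that activated circulating follicular helper-like cells really fell by about half as a share of CD4 T cells during anti-IL-17 treatment, most plausibly because of the therapy or the resulting disease improvement. That would not establish a direct action of IL-17 on these cells, and we would need blood counts to claim a fall in absolute numbers.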